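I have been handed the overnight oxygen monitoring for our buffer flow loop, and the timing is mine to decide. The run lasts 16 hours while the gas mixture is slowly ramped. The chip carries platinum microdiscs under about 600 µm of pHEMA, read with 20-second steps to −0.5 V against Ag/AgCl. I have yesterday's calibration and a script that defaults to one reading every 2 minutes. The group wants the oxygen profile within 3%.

My first instinct is to ask how soon oxygen refills the gel. That would only guard against depletion, though. With this coating, repeated pulsing can push the current magnitude upward, and I would mistake that for part of the ramp. Reaction intermediates might be altering the polymer, but that is unproven.

So I need to count pulses. The script would deliver 480. Taking k as roughly 0.1% per pulse, I could be reading about half again too high by morning.

I will start from hourly readings, which spend only 16 pulses. If the group wants more, my shortest interval is k times duration divided by allowed drift, or 0.1 × 960 / 3 = 32 minutes. I will try 40 to leave some margin. The gel takes about that long to show most of a step change, so catching brief events would mean changing the membrane anyway.

How far do I trust k? It is a first guess from sparse evidence, so I need a 16-hour dry run. Four sensors will get the 40-minute schedule and four others the hourly one, with oxygen and temperature fixed. I will keep protein out, since fouling lowers the signal and could conceal the gain. For each sensor I will average the final 5 seconds of every pulse, regress magnitude on elapsed minutes, and work out 100 × slope × interval / initial magnitude. If both groups give a similar k, I can reasonably budget this way.

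If the traces rise too far or fan out, I will stretch the interval. One correction cannot fix sensors that drift by different amounts.

On the night, I will record air-saturated values at the start and finish, reading a gain as likely pulsing drift and a loss as likely fouling. If anyone adds protein to the loop, that needs its own sparsely pulsed test beside a buffer control.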